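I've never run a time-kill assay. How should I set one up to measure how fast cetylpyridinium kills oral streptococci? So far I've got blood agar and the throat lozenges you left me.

Mix a known number of cells with cetylpyridinium chloride (CPC), transfer timed samples into neutralizer, and count the survivors on your blood agar. Start with pure CPC, since lozenges dissolve slowly and their other ingredients can tie up CPC, making it look much weaker than it is. You'll also need brain heart infusion broth, saline, Dey-Engley neutralizing broth and a reference strain of, say, Streptococcus mutans.

Grow the strain to mid-log phase, wash it, and resuspend in saline to about 10^8 CFU/mL, vortexing well to disperse clumps. Add 0.5 mL to 4.5 mL of CPC at 37°C. I'd try final concentrations of 0.001, 0.005 and 0.05%, the last being typical mouthwash strength. Run a saline control alongside, sampled at the start and end.

At 0.5, 1, 2, 5, 10 and 30 minutes, move 100 µL into 900 µL of neutralizer and leave it for five minutes. Make tenfold dilutions and spread 100 µL of each, including the neutralizer tube itself. Incubate for 48 hours at 37°C in 5% CO2 or a candle jar, then count plates with 30 to 300 colonies.

Plot log CFU/mL against time and report the time to a 3-log drop, using runs from three separate days. Empty plates mean below your detection limit of 100 CFU/mL. If nothing survives 30 seconds, lower the concentration.

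Before the real run, check the neutralizer, because carried-over CPC makes killing look faster. Mix it with your highest concentration in the same proportions, add about 1,000 CFU/mL, and plate after 30 minutes. Aim for at least 70% of the count in saline, and check neutralizer alone too. Fill and label every tube beforehand, as the early samples come quickly.

To test the lozenges themselves, check the label for CPC content and other antiseptics, dissolve one in 10 mL of warm sterile water, and run it beside pure CPC at the same concentration and pH. If the lozenge kills more slowly, look for anions such as benzoate or stearate, which may bind the positively charged CPC. Add each to pure CPC separately to check.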